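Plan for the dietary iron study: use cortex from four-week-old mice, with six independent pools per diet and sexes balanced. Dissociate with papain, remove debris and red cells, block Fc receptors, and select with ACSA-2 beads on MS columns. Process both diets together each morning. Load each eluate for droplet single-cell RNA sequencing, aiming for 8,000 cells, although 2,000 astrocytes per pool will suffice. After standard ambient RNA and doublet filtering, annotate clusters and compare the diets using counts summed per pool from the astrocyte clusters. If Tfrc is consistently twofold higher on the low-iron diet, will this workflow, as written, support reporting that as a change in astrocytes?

The main threat to this claim is cellular attribution. Brain endothelium expresses Tfrc strongly, and an ACSA-2 eluate is an enrichment that can carry vascular cells and other glia. In a bulk measurement, a shift in those contaminants could easily pass for astrocyte regulation. Here, however, cells are sequenced individually and only astrocyte clusters contribute counts, so endothelial cells that come through the column are set aside at annotation.

That leaves endothelial RNA entering astrocyte droplets, either free or in doublets. The plan filters for both. Neither correction is perfect, but the residue would have to supply a large part of the astrocyte Tfrc signal, and differ reproducibly by diet, to manufacture a consistent doubling. In a debris-cleared preparation dominated by astrocytes, that is a poor explanation, and appreciable vascular admixture would show as Cldn5 and Flt1 during ordinary annotation.

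Selection bias is also unpersuasive. Iron deficiency might alter maturation or recovery somewhat, but ACSA-2 captures cortical astrocytes broadly at this age and is compatible with papain. Dissociation does induce stress transcripts, yet both diets undergo it together each morning, so neither handling nor processing day is confounded with treatment. Sex is balanced as well.

The statistics use the correct unit. Summing counts within each of six independent pools per diet avoids treating cells as replicates, and 2,000 astrocytes per pool should give usable totals even for a modestly expressed transcript. The loading target leaves ample room for impurity and filtering losses. The direction is also physiologically coherent, since iron regulatory proteins stabilise Tfrc mRNA when iron is scarce.

Yes, the workflow supports the claim as written. A consistent twofold difference across pools can be reported as higher Tfrc mRNA in cortical astrocytes on the low-iron diet. I am confident in that reading and would request no additional purification or controls.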